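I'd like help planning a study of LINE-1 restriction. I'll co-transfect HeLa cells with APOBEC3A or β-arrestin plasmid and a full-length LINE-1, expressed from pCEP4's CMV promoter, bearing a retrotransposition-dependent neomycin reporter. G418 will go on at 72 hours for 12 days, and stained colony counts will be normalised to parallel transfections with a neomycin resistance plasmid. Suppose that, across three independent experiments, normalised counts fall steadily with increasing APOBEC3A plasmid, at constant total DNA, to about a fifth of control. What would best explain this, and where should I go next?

Let's imagine we report restriction and later turn out to be wrong, then ask what our controls could have missed. The obvious alternative is that APOBEC3A kills cells or damages transfected DNA. But we aren't selecting for its continued expression, and the parallel neomycin plasmid faces the same enzyme and G418 treatment. Those general losses should largely divide out. We would need an additional fivefold loss specific to LINE-1 transfectants, which is unlikely if the raw control counts remain reasonably healthy.

Next, we might blame the expression system, since the control plasmid needn't share pCEP4's episomal replication or promoter. APOBEC3A would have to suppress that backbone or CMV transcription selectively, and by enough to remove about four fifths of the events. Some plasmid damage is possible, but the enzyme is not a promoter-specific repressor, and a three-day window requires little long-term episome maintenance. Once transcribed, LINE-1 still uses its own proteins and insertion mechanism, so I wouldn't expect the vector to explain the result.

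Finally, we could be losing reporter function while insertions continue, because deamination of the new cDNA could mutate the neomycin gene. That would require disabling mutations in most completed copies. Uracil in these intermediates is readily excised, favouring cleavage or repair, so reporter mutation is more likely a minor contribution.

Our best explanation is therefore dose-dependent inhibition of LINE-1 retrotransposition by APOBEC3A, by about fivefold at the top dose, plausibly through deamination of single-stranded cDNA exposed during insertion. Next we should compare a catalytic mutant such as C106S at matched protein levels, check LINE-1 RNA and ORF1p, and quantify spliced reporter DNA by digital PCR. Sequencing insertions with and without the uracil glycosylase inhibitor UGI would test for strand-biased editing at TC motifs. A construct driven by LINE-1's own 5′ UTR in a non-episomal backbone would then extend the finding.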